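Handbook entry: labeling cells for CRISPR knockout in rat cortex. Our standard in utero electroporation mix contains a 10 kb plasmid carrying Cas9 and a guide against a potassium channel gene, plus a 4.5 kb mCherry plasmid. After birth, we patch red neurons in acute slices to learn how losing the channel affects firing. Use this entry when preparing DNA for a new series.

Most people first add extra Cas9 plasmid to equalize copies. However, small DNA apparently penetrates farther, so mCherry alone can still reach earlier-born neurons that settle deeper. The large plasmid favors later-born, superficial cells, contrary to what dilution predicts.

1. Use a roughly 10 kb mCherry plasmid, so both travel alike.
2. Compare uncut preps on a gel, because supercoiling also affects mobility.
3. Stain a pilot for Cas9 across the red band's full depth, because this guidance rests on limited mouse evidence.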